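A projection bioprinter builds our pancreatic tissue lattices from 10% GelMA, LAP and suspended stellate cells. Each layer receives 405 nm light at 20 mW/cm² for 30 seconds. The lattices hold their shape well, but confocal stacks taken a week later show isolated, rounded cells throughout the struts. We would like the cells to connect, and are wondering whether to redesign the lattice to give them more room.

Every cell in a printed strut has been exposed to the chemistry that solidified it. Here each exposure delivers 20 × 30 = 600 mJ/cm², enough to harm stellate cells with as little as 0.1 mg/mL LAP. The rounded population can thus contain both confined and dying cells, and extra room cannot help the latter. Live/dead staining tells you which you have.

The remedy follows from where the chemistry acts. Light splits LAP into radicals, which join polymer chains and probably also injure cells. A scavenger spread through the ink would oppose both effects, compromising the print. A scavenger held inside cells should leave crosslinking largely intact. We therefore need to load the cells and then clear their surroundings.

To load them, culture them with 5 mM neutralized N-acetylcysteine, a glutathione precursor, for two hours at 37 °C. To clear the excess, rinse with PBS three times. Then detach, mix into the ink and print promptly.

More cells, though not all, should survive and connect within seven days. Verify this against unprotected prints, especially with higher LAP concentrations or overlapping exposures, where protection is uncertain.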